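A process whose output is not carried away can end up governed by that output. Seedlings with overactive proton pumps, for instance, acidify weakly buffered agar enough to stunt their own root hairs. The pump looks like a brake on growth, yet with enough buffer to soak up the acid, the same plants grow longer hairs than normal ones.

Mitochondria offer a second example. Given certain fuels first, they burn a later fuel, succinate, slowly, probably because an inhibitory product has accumulated. Preparations with different capacities can then look identical. In both cases, a measurement meant to describe the producer also reflects what has gathered around it.

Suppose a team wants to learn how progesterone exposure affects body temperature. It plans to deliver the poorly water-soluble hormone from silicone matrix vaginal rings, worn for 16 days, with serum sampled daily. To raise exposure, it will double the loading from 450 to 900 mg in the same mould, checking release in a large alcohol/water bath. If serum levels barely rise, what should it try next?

Here too, a source empties into confined surroundings, where its output may pile up faster than it leaves. The bath, like the strong buffer, hides that possibility. The vagina holds only about 0.5–0.75 mL of fluid, so bath results will overstate the gain from extra drug, and a third, heavier ring would probably waste another study.

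Above a threshold loading, release in the body levels off, apparently because the fluid saturates even while tissue absorbs the hormone. Nobody can reformulate that fluid as they would agar, so the next step is to measure the limit. The team should test the rings in an aqueous medium, where overlapping curves warn of a ceiling, and assay what remains in worn rings to confirm it. It should add lower loadings to locate the threshold. Each loading then needs its own slowing factor, chosen so that its bath curve reproduces the mass lost during wear.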